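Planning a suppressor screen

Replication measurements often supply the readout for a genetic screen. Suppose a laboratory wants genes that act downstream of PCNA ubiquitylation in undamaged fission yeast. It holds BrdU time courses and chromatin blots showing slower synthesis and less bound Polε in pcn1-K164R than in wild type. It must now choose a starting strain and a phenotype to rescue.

Start from rad18Δ, which lacks the ubiquitin ligase, because K164R suppressors may merely compensate for a partly faulty clamp. Slow bulk synthesis is not reproduced by deleting Rad18, nor diminished Polε binding by deleting Rad18 or the SUMO ligase Pli1, so neither reports lost modification. Score rescue of the milder rad18Δ defects: delayed late regions, reduced loaded PCNA and excess single-stranded gaps. Published findings conflict, so first confirm in your strains that K164R shares the chosen defect and that the double mutant is no worse.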